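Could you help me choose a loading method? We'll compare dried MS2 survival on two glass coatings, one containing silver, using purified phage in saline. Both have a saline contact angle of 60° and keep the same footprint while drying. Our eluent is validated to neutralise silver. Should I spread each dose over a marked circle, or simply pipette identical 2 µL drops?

Silver continuing to act after sampling would be the obvious danger, but your eluent deals with that. The choice turns on whether free drops would distribute the dose differently on the two materials. Infectivity lasts longer where there are more units per wetted area, so a coating that shrinks the spot can look protective for that reason alone.

That requires a difference in footprint, and you have none. Each drop will cover about 5 mm² on either coating, so equal doses already give equal densities. Spreading by hand would add work without making the comparison any fairer. Pipette identical drops from one stock, and follow both coatings at the same temperature and humidity.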